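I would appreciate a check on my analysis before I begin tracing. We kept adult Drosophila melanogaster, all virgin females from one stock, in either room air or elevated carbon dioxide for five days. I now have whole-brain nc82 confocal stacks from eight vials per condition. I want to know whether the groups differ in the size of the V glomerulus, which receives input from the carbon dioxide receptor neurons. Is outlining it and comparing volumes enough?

Yes, that measurement suits your question. Glomerular size falls short when people use it to tell male brains from female ones, because the clearest sex differences lie in the protocerebral arch, ring and lateral junction, which cut across conventional compartments. Your animals are all female, and your question concerns one recognizable glomerulus, so you can proceed as planned.

Have a colleague code the files so that you trace without knowing the treatment. Outline V through its full depth on both sides, following the same boundary rules throughout. Calculate each volume by summing the outlined areas and multiplying by the slice spacing, then average left and right to get one value per fly. Trace a comparison glomerulus as well, to help distinguish a local change from general swelling or shrinkage. Decide on exclusions for damaged or faintly stained lobes before breaking the code.

Finally, compare conditions using vial means, or a model that accounts for flies sharing a vial. Report the volume difference with its confidence interval.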